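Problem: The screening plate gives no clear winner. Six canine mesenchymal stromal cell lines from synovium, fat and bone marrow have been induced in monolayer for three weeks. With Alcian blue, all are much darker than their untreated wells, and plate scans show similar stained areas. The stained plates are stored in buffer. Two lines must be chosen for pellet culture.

Possible cause: Similar colour can conceal different behaviour. Some induced lines stain within their cell bodies and go on to build little cartilage, while others deposit matrix. Scans and dye extracts add both signals together. Neither cell counts nor untreated wells correct this, since cellular staining can itself appear with induction.

Remedy: Establish the location of the stain before measuring its amount.

1. Confirm that staining was at pH 1. Do not extract the dye.
2. Photograph coded wells in brightfield and phase contrast with 10× and 20× objectives.
3. Count a field as positive only if blue extends between and beyond cells. Blue cells with clear gaps are negative, however dark. Leave aggregates unresolved unless their margins show matrix.
4. Subtract the positive fraction in untreated wells from that in induced wells.
5. Choose among lines with a reproducible excess, treating differences within replicate scatter as ties.

Verification: This score has not been validated. Test day 28 pellets for safranin O staining, collagen types II and I, and mineralisation, including one rejected line if there is room.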